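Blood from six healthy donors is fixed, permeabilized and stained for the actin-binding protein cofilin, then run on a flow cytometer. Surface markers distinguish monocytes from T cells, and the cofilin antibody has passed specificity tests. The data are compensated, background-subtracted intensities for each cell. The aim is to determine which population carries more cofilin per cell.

Dividing one population's signal by the other's is customary, but confounds abundance with detection. Write signal as A = gPa, where g is gain, P is protein and a is the fraction detected. Then:

A₁/A₂ = (P₁/P₂)(a₁/a₂)

Neither specificity nor additional donors forces a₁ = a₂, so the order can reverse. Co-stain with antibody B against another epitope, detecting fraction b. Protein cancels:

(A₁/A₂)/(B₁/B₂) = (a₁/a₂)/(b₁/b₂)

Typical values are unknown, so calculate this per donor. Accept the ranking when both antibodies agree in direction and this quotient's departure from one is small beside the effect. Otherwise, measure abundance without antibodies.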